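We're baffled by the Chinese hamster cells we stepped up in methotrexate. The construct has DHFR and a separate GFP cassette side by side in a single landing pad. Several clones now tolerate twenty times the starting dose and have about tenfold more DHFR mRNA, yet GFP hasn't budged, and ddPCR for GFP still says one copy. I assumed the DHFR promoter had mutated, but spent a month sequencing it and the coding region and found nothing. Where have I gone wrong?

Most likely DHFR has amplified without GFP. Your ddPCR counts only GFP, amplicon boundaries can fall between adjacent cassettes, and extra identical copies look wild type by sequencing.

Run ddPCR for DHFR itself in the clones and parent, distinguishing the transgene from any endogenous hamster Dhfr, which could equally have amplified. Use two reference loci, since these cells are often aneuploid, and check which transcript your mRNA assay detects.

If both are unamplified, use long reads across the landing pad to look for a rearrangement raising transcription or mRNA stability.

To make GFP track DHFR next time, use a GFP-2A-DHFR cassette in a Dhfr-null host. Meanwhile, freeze these clones and keep them on methotrexate, as extra copies can be lost without selection.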